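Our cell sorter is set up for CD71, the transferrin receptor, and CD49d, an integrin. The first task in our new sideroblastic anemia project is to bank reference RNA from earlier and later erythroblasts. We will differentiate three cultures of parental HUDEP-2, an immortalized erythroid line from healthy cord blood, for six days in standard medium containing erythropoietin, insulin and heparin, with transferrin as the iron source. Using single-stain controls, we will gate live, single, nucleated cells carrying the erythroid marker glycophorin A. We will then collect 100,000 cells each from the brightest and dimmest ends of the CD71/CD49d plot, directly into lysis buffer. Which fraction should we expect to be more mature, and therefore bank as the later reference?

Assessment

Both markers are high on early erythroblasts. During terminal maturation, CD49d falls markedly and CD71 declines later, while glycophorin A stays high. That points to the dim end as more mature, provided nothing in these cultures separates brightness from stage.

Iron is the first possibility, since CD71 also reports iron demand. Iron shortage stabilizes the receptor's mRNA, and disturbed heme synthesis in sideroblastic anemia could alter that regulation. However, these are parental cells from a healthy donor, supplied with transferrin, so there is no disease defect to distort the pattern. Nor does the medium contain extra iron salts that might load them. The ordering rests on this normal physiology, since agreement between two markers would not exclude a disturbance that shifted both.

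Could the dim end hold something other than late erythroblasts? Debris, dying cells and reticulocytes can all stain weakly, but gating live, nucleated, glycophorin A-positive cells removes most of them. The singlet gate limits falsely bright pairs, and the single-stain controls allow correction for spillover. HUDEP-2 cells also mature asynchronously, so opposite ends of the plot on day six should differ in stage, even if neither is pure.

I am confident that the CD71-dim, CD49d-dim fraction will be the more mature in these healthy cultures. Go ahead as planned, banking it as the later reference and the bright fraction as the earlier one. If the project later applies these gates to heme-deficient cells, check them against morphology at that point.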